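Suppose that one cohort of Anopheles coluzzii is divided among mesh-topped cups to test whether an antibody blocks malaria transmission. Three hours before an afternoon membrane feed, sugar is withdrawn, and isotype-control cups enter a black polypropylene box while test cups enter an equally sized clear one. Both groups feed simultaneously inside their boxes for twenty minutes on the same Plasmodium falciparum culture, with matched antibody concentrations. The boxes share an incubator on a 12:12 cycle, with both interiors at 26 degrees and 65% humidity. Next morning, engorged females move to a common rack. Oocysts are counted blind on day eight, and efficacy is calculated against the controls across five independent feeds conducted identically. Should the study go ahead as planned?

Temperature and humidity match inside the boxes, so warming of the black plastic is not a concern. Both groups also get the same culture at the same moment, which takes care of gametocyte quality and the rapid loss of infectivity when blood cools. Sugar withdrawal is equal too, and blind counting protects the readout.

That leaves light. Assuming your afternoon falls in the incubator's light phase, the controls spend three hours and twenty minutes in near darkness while the test mosquitoes stay illuminated. They then remain in different boxes until morning. Anopheles coluzzii is a night feeder, and light suppresses its biting within much less time than that. The controls could therefore feed more readily and take larger meals, and their physiology may differ just as the parasites are forming gametes and fertilizing.

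Would keeping only engorged females remove the difference? It excludes those that refused to feed, but visibly fed females can still differ considerably in meal volume. For illustration, a meal of two microliters instead of three carries a third fewer gametocytes. If oocysts follow roughly in proportion, controls averaging thirty would sit beside a test group averaging twenty, and an inert antibody would appear 33% effective. A true 50% reduction would read as about 67%. Those shifts are comparable to the effect you want to measure. Five feeds would shrink random error by a little over half, but leave this bias intact, because the test antibody is always in the clear box.

I would not run it as planned. I am sure that antibody and lighting are confounded, and think inflated efficacy is the likely direction, although its size is uncertain. Put both groups in identical black boxes from sugar withdrawal until the morning transfer, and randomize which box receives each treatment at every feed. With that change, you can reasonably attribute a drop in oocysts to the antibody.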